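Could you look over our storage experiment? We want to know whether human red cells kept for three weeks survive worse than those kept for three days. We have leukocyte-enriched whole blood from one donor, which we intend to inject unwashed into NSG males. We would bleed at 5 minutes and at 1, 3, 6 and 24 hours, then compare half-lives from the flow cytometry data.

Most people would call the 5-minute value 100% and fit a decay. With your product, that bleed falls when many human cells are already sequestered. Expect the curve to exceed 100% over 2–4 hours, apparently as they return, so a fitted half-life would confuse release with survival.

1. Switch to leukoreduced packed red cells. This matters most, since they should decline without rebounding.
2. Give weight-matched mice equal doses of around one billion cells in 200 µl, because smaller doses clear disproportionately fast.
3. Include about 20 µl of washed fluorescent mouse red cells as a tracer, and assay the mixture.
4. Fix the first bleed at 2–3 minutes.
5. Divide each blood human-to-tracer ratio by the injected ratio. Report this recovery with raw and normalized frequencies, since normalizing conceals early loss even with packed cells.
6. Verify that the tracer is steady and that fitted half-lives agree with the observed halving times.

The rebound rests on limited evidence. If you must keep whole blood, map it first by sampling frequently from 1 minute.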